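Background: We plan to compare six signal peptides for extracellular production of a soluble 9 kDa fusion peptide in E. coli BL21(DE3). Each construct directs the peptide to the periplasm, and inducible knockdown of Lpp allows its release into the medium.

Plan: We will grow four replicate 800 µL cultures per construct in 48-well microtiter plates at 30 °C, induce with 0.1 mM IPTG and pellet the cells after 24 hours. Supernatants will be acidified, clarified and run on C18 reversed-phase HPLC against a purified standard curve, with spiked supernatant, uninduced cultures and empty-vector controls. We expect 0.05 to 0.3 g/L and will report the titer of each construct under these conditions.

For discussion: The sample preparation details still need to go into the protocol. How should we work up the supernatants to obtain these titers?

At 0.05 to 0.3 g/L, each of our wells should hold 40 to 240 µg of peptide, and a 20 µL injection would put about 1 to 6 µg on the column. That is comfortable for UV detection at 214 nm and well within the capacity of an analytical C18 column. We therefore have no reason to concentrate the samples, and precipitation or solid-phase extraction would only add a recovery step that could vary.

Peptides can stick to plastic, but the loss should be small at these amounts. A few square centimetres of tube wall, binding a few tenths of a microgram each, would take about a microgram. That is only a few percent of our weakest expected sample, so carrier protein or special additives would gain us little.

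The Lpp knockdown will release other periplasmic proteins along with ours, and some will precipitate in acid. They could carry peptide into the pellet or leave a peak beneath it. Our spiked supernatant already tests for the first problem, provided the spike goes in before the acid, and the empty-vector and uninduced cultures address the second. Since all six constructs should give the same mature peptide once the signal is cleaved, we expect them to behave alike during the workup. Any peptide degraded or retained in the cells during the 24 hours is properly absent from the extracellular titer we intend to report.

The amount of acid does need to suit the medium. Trifluoroacetic acid at 0.1% is only about 13 mM, which a medium with 50 to 100 mM phosphate would largely neutralise. At 1% it is about 130 mM, which should bring ordinary media to around pH 2 to 3, suitable for the column and low enough to suppress most protease activity.

We can be fairly confident that the simple workup we planned is right. After pelleting the cells, we will transfer 450 µL of supernatant to a polypropylene tube, add 50 µL of 10% trifluoroacetic acid and mix. We will spin at about 16,000 × g for ten minutes, inject 20 µL of the clear liquid, and multiply the concentration from the standard curve by 1.11 to account for the added acid.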